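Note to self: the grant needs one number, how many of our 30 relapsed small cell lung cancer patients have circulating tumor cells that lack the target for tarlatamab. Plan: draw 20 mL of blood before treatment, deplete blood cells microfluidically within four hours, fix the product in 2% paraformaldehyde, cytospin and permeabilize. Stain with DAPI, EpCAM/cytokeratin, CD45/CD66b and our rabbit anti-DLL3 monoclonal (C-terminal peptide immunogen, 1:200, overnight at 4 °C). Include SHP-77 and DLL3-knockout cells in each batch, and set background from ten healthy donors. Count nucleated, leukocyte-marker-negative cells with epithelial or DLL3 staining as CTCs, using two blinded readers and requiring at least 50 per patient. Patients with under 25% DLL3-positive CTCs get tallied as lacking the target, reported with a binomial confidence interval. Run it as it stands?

Several possible weaknesses are already covered. Depleting blood cells avoids the loss of EpCAM-low tumor cells, and processing within four hours limits deterioration. CD66b helps exclude granulocytes with weak CD45, while healthy donors and knockout cells address background. The 50-cell minimum is less certain, because the high counts typical of untreated extensive disease may not hold in every relapsed patient, so the denominator could fall below 30.

The larger question is what a positive cell means. Staining fixed, permeabilized cells with a peptide antibody is suited to showing that a protein is expressed. Tarlatamab, however, needs the extracellular domain of DLL3 exposed on an intact cell. DLL3 is a type I membrane protein, so its C terminus is cytoplasmic, and much of the protein normally resides in the Golgi and other internal membranes. This assay would therefore score a cell with only internal DLL3 as positive, and a flattened cytospin is unlikely to resolve the difference reliably. SHP-77 and knockout cells would both behave perfectly without exposing the problem, since they establish specificity rather than accessibility.

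Total DLL3 may track surface DLL3 reasonably well across tumors, and nothing stated shows that the two diverge in these patients. But any patient in whom they do diverge is one the grant is trying to count. The risk is an underestimate of target absence, which neither blinding nor a confidence interval would correct, and permeabilized samples cannot be restained to recover the distinction.

The protocol should therefore change before the first draw. Stain the live enriched cells, kept cold, with an antibody to the DLL3 extracellular domain, then wash, fix and permeabilize for cytokeratin, and base the tally on that surface signal. Because surface DLL3 is typically sparse, first confirm that the stain separates SHP-77 from knockout cells spiked into donor blood. Report patients with fewer than 50 CTCs separately as unevaluable. Confidence is high that the current stain cannot establish surface availability, although how much the count would change is unknown.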